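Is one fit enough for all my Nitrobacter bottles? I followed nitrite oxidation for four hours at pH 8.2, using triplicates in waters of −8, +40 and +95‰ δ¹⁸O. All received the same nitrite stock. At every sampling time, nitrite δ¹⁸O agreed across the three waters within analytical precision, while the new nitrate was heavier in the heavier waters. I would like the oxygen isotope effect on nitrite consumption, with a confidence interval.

Most people would start with a pooled Rayleigh fit, and that is right here. Pooling becomes risky when nitrite swaps oxygen rapidly with water, because errors in modelling that exchange can make fitted effects depend on the label. Your nitrite followed the same course in waters about 100‰ apart, so exchange was negligible. The nitrate differs because oxidation adds one oxygen from water.

Fit δnitrite ≈ δinitial − ε ln f, where f is the fraction of nitrite remaining. Share ε across bottles, allow either sign, and treat bottles as the replicates for your interval.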